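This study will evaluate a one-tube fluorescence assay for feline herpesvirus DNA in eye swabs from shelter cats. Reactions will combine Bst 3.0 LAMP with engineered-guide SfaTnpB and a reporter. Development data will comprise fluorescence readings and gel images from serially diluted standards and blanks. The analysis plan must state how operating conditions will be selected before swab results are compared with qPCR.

We will use 46–48 °C and a diluted mix containing 1.2 μl primer mix per 35 μl, where this pair detects best. Conventional full-strength reactions at 54–65 °C are excluded because they amplify without reporting. Primers combined with polymerase inhibit SfaTnpB, and additional thermal weakening likely explains much of the failure at or above 60 °C.

Conditions will be ranked by detection limit, then by blank-corrected fluorescence. Gels will carry no weight, since cool positives can lack ladders. If rankings tie, the qPCR comparison will proceed at 48 °C.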